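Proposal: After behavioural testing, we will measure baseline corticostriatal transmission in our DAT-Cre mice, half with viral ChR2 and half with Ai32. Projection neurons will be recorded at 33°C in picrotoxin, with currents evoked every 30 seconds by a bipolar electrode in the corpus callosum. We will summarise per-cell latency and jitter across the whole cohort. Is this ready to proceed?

Review: Pooling times from differently prepared animals calls for a check, because a steady lag in one subgroup shifts its mean even when its precision is unchanged. With light stimulation, reporter ChR2 can do this, giving later currents than virus with similarly low jitter, presumably because less opsin brings axons to threshold more slowly.

That requires the opsin to start the response. In this experiment an electrode fires the axons, so ChR2 contributes nothing to the interval being measured, and there is no optical delay to separate by route.

Proceed as written. Measure from the electrical stimulus to current onset in each sweep, take each cell's mean and standard deviation, and summarise the cohort together.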